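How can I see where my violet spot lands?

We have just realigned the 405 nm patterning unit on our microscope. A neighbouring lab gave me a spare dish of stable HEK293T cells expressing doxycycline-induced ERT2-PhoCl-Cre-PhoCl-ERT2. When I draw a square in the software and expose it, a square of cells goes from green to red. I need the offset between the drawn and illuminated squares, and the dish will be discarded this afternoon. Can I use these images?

Most people would overlay the red patch on the requested square and measure the displacement, and that is right here.

This construct causes trouble when its colour change is taken as proof of recombination. With an anchor on either side, Cre needs two cleavages, and stable inducible cells can photoconvert without switching a reporter. Someone who needed lasting labels should use full-length Cre followed by one PhoCl and two ERT2 domains. You only want to know where the light fell, which photoconversion reports whether or not Cre gets loose.

Choose a confluent, evenly green field and image both channels. Expose the square, then image again immediately, because the red signal fades within minutes. Subtract the earlier red image, locate the patch's centre, and record its horizontal and vertical distance from the centre you drew. Protein diffuses within each cell, so expect edges to be ragged by about a cell's width.

Average over several fresh fields, enter the correction, and confirm it with one more square. There is no need to reclone anything.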